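When a reporter changes, how do you know that its target changed? Yeast exposed to mating pheromone can accumulate extra fluorescent protein even when the promoter driving it is not specifically induced. Nobody knows quite why, but the extra brightness is easily mistaken for gene regulation.

The drug MG132 offers an opposite surprise. It blocks a protein disposal system, so proteins cleared by that route should build up. Yet long, heavy dosing can deplete an introduced protein, through an unexplained fall in its messenger RNA. In each case the treatment has a second route to the readout.

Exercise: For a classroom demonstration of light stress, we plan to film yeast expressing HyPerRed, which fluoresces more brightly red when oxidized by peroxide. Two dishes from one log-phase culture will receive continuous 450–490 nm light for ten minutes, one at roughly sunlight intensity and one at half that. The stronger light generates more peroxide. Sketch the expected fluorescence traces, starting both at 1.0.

Solution: The stimulus strikes the reporter throughout the measurement. That opens a second route to the readout, which can outweigh the intended one. Pheromone and MG132 alter how much reporter is present, and blue light alters how much can still fluoresce. Analogy cannot say which effect wins, but for HyPerRed it is known: brightening is limited to about twofold, and bleaching goes on accumulating. The class could leave believing that light removes peroxide.

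Draw a shoulder at 1.0 lasting about two minutes, followed by a decline, with the stronger light steeper and lower. Exact timing will depend on the microscope. To reveal the peroxide, also film the insensitive C199S variant at both intensities with the same settings. Normalize it to 1.0 too, and divide each sensor trace by the matching control average, frame by frame. The active sensor fades less, so these corrected curves should climb above one, with the stronger light on top.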